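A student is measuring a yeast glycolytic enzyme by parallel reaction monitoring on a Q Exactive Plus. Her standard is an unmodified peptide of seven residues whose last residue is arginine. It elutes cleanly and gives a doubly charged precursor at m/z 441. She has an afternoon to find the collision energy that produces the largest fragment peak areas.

**What is the usual approach, and why does it fail?** People search around normalized energy 27, here a direct energy near 21. That is about twice the 10-12 such peptides usually favor, and probably destroys useful fragments.

**What should she run?** She should begin at the minimum direct setting, 10, adding 2 per injection until signal clearly decreases. The expected range has limited support, so her measurements decide.

**What if no peak appears?** A steady decline is unsurprising. She should report 10 as best at the instrument's limit, acknowledging that the true optimum may be lower.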